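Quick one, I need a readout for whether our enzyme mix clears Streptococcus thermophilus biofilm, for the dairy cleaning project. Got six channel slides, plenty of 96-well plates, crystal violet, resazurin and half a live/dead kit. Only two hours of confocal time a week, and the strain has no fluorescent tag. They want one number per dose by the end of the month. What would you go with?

I'd go with crystal violet in 96-well plates and report percent biomass removed at each dose. It measures what remains attached, which suits a cleaning claim. Resazurin measures metabolism, and enzymes can remove biofilm without killing it.

- Grow 200 µl per well in M17 with lactose for 24 to 48 hours at 37 to 42 °C, without shaking. Use tissue culture treated plates and fill the outer wells with water.
- Rinse gently, then apply six to eight twofold enzyme dilutions at the temperature, pH and contact time of the real cleaning cycle.
- Include buffer alone, heat-inactivated enzyme, cell-free blanks and a positive control such as 1% sodium hydroxide.
- Rinse twice, dry, stain with 0.1% crystal violet for 15 minutes and rinse three times. Dissolve in 30% acetic acid and read at about 590 nm.
- Run six wells per dose on three separate days, treating each day as one replicate.

After subtracting blanks, percent removal is 100 × (1 − treated/buffer control). Give them the mean and standard deviation across days.

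Run a pilot this week, because many S. thermophilus strains stick poorly to polystyrene. I'd want untreated wells at about 0.5 absorbance or more above blank. If they're weak, try 48 hours with a medium change, or precoat with dilute skim milk. Milk protein binds the dye and proteases remove it, so you'd need coated, cell-free blanks at every dose.

If the signal stays poor, grow on stainless steel coupons, then treat, sonicate and plate, reporting log reduction. That is also the better assay if they care about survivors on plant surfaces, although chains make counts approximate.

Save the six channel slides for confirmation, with two each for buffer, a middle dose and the top dose. The live/dead kit needs no tag, and five stacks per slide should fit into two weekly sessions, giving you pictures to go with the numbers.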